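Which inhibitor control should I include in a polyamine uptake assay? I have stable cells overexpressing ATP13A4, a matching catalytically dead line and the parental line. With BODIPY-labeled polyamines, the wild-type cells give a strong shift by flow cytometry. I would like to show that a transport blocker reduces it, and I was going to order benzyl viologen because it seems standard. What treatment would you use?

Pretreat with 10 µM MGBG, short for methylglyoxal bis(guanylhydrazone), for 30 minutes. It resembles spermidine and competes for uptake. Benzyl viologen does work against native uptake in some cells, but ATP13A4 overexpressers can stay just as bright with it as without it. You could easily misread that as evidence against transport.

Give each of your three lines MGBG or vehicle in medium containing heat-inactivated serum and no aminoguanidine. Follow with 1 µM probe for two hours, wash, and collect background-subtracted means. Take wild type minus dead mutant under MGBG, divide by the same difference under vehicle, and subtract that ratio from one. This is your fraction blocked, and it may fall short of complete inhibition. The two control lines should stay about where they were.

Watch viability, since both MGBG and excess unlabeled polyamines can hurt overexpressers. MGBG also inhibits polyamine synthesis, so your mutant is what ties the signal to ATP13A4. This advice rests on overexpression in just one cell background, which makes a small pilot with both drugs worthwhile.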